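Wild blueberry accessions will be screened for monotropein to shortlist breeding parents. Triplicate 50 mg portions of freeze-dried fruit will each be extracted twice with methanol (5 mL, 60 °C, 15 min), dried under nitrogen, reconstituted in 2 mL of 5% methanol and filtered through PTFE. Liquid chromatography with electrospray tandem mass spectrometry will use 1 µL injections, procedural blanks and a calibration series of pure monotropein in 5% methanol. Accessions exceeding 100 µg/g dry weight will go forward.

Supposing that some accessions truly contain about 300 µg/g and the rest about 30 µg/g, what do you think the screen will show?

Your two classes give convenient concentrations. At 300 µg/g, a 50 mg portion holds 15 µg, or 7.5 µg/mL after reconstitution. The low class gives 0.75 µg/mL, and your cutoff corresponds to 2.5 µg/mL. Even the low class puts 0.75 ng on the column, which should be readily measurable by tandem mass spectrometry. To misclassify an accession, you would have to lose more than two thirds of the high signal or inflate the low signal more than threefold.

Loss during preparation is one possibility, since iridoid glycosides can degrade with heat and strong acid. However, two 15-minute treatments in methanol at 60 °C are mild, and two extractions at 100 mL per gram should recover most of it. Monotropein is nonvolatile, redissolves well in mostly aqueous solvent and has little affinity for PTFE. I would expect losses of roughly 10–30% at most, well short of what is needed.

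Ion suppression is the more credible bias, because monotropein elutes early, near sugars and organic acids, and pure standards cannot correct for that. Still, you inject the extract of only 25 µg of fruit, and with reasonable retention beyond the solvent front, a change of some tens of percent is likelier than a threefold one. Even 80% recovery combined with 40% suppression leaves a high accession at about 145 µg/g. Enhancement sufficient to lift 30 above 100 is less plausible still.

I expect two clearly separated groups, roughly tenfold apart, with the right accessions going forward. As rough estimates, the high ones will read 180–300 µg/g and the low ones 18–35 µg/g. Spiking a few portions before extraction would help if you want to report absolute contents, but the screen should give you the correct shortlist as planned.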